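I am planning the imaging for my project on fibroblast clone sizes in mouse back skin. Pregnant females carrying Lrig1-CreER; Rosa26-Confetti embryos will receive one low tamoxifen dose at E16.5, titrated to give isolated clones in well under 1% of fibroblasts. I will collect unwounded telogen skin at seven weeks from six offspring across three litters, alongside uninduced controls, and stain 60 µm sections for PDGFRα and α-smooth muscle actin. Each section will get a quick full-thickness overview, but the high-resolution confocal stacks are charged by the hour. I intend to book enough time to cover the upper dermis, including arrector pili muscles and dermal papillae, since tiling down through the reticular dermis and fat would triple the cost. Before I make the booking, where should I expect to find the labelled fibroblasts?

By E16.5, back skin fibroblasts have largely separated into an upper and a lower lineage, and Lrig1 marks the upper one. Those cells give rise to the papillary dermis and arrector pili muscles and contribute to the follicle's own mesenchyme, including dermal papillae. The reticular dermis and fat come mainly from the other lineage, so your pulse should seed clones in the region you intend to image.

The timing would worry me if you were inducing around E12.5, when a single progenitor can still supply every layer. Tamoxifen does linger for a day or two, but that only extends your labelling towards birth, when Lrig1 still favours the upper dermis.

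We should also consider whether the cells could move by seven weeks. The dermis expands considerably after birth, so sister cells may drift apart and the lower edge of the labelled zone may blur. Larger displacements would be a concern after wounding, which mixes the lineages, or in anagen, when follicles carry their papillae and sheaths down into the fat. You are collecting unwounded telogen skin, so neither applies. And if an occasional clone does run deeper, your full-thickness overview should show it, which makes it unlikely that you would cut clones short without knowing.

You will probably see colour in the epithelium too, particularly the junctional zone and sebaceous glands, because Lrig1 is expressed there. Position and PDGFRα staining will separate those cells from fibroblasts, while smooth muscle actin will identify the arrector pili. Leaky recombination could put label in unexpected places, but your uninduced controls cover that.

So expect most labelled fibroblasts in the papillary dermis and around the upper follicles, with some label in arrector pili muscles and dermal papillae, and little in the deep dermis or fat. I am fairly confident of that distribution, though less sure of the share in each structure. Tripling the cost would mostly buy you images of unlabelled tissue, so go ahead and make the booking as planned.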